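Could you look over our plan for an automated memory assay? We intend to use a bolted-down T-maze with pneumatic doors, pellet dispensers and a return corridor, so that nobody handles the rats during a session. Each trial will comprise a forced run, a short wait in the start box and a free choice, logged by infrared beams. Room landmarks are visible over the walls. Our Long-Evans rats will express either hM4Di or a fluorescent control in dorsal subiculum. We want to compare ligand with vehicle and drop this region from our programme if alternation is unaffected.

Your beams will log a correct response whenever a rat enters the arm opposite its sample. On a bolted maze, that is both a different place in the room and a different physical arm, and the score does not distinguish the two. Under that arrangement, chemogenetic inhibition of rat dorsal subiculum gives no clear alternation deficit. The same animals are impaired when the maze is rotated between runs. I would not count on automation to rescue the stationary task, so a null result would be poor grounds for dropping the region.

1. Mount a four-arm cross maze on a turntable, keeping the landmarks in view. If your air lines prevent this, use a separate manual maze for both versions of the task.

2. Before drug testing, give eight trials daily for at least twelve days with the maze stationary and four days with rotation.

3. Begin each rotated trial from the south with north blocked, and force the rat east or west for a pellet. Lift it out. Turn the maze 90° or 180°, clockwise or counterclockwise, following an unpredictable schedule.

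4. Close the arm that now faces north and release the rat from the one facing south. Reward the room location opposite the sample. Your software must reassign doors, beams and dispensers after each turn.

5. Lift the rat out on stationary trials too, and impose the same delay. Otherwise you will confound rotation with handling and waiting.

6. Run both virus groups on both versions under ligand and vehicle, counterbalancing task order and drug order.

7. Test the virus-by-drug interaction within each version. Call the deficit specific to rotation only if the three-way interaction with task supports that, and use a Bayes factor to assess whether stationary performance is really spared.

Order the turntable before you bolt anything down, and keep the subiculum in your programme until the rotated sessions are analysed.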